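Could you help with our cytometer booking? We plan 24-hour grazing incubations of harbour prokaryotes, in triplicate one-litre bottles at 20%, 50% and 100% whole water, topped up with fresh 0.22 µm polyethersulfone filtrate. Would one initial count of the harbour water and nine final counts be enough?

That schedule assumes a separation step catches everything. Capture usually depends on a trait that varies, so a particular subset escapes. In migration assays, cells that cross a membrane but grip poorly fall off and go uncounted.

Your escapees land in the diluent, so bottles will start fuller than calculated. At 20%, that adds about 0.4 per day of false growth, which also inflates grazing.

Expect fresh coastal filtrate to hold about a tenth of the original prokaryotes, 9-15% with your membrane. They are smaller than average and a different mix of taxa. Plan on the 20% bottles starting near 30%. Book time-zero counts for every bottle and the filtrate, with a threshold that includes dim cells, and calculate growth from those measured starts.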